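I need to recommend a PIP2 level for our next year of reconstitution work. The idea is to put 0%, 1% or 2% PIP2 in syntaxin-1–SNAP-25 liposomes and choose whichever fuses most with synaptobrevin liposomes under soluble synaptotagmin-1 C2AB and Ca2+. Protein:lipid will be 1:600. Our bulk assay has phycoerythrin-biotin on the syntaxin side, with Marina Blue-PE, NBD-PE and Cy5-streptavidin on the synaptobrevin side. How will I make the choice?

Normally I would label one way and pick the tallest curve, but with C2AB that height depends on where the probes sit. Putting them on the opposite sides reduces the content signal and greatly reduces the lipid signal. I can't assume that the gap is constant across PIP2 levels, so dividing by the PIP2-free control may not cancel it.

For each composition I need both orientations, with size, protein content and probe loading matched. I'll combine the partners at 0.25 mM lipid each, include 5 µM external unlabeled streptavidin, and collect both signals together. I'll also calibrate FRET against dye density in both membrane types. Comparable curves, which I expect, would exclude different FRET efficiencies as the explanation.

Any gap beyond batch variability gets retested with fresh liposomes. If it stays, I'll report both series and treat neither as the extent of fusion. I'll recommend a level for giving the strongest mixing signals only if it leads in both orientations, content mixing included. Otherwise I'll report that this assay doesn't settle the choice.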